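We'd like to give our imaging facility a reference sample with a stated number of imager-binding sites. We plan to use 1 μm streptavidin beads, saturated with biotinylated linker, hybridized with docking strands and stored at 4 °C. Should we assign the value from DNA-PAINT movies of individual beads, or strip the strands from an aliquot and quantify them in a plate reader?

Use of a bulk total would assume that everything on a packed surface is available to a probe. Stripping recovers molecules whether or not anything could reach them in place. Your plate reader could thus overstate the imager's targets, leaving users convinced that their microscopes miss most events.

Take the movies. Beads like yours can show only hundreds of sites, roughly a thousandfold below nominal capacity. That rests on one product, and crowding is only a possible reason.

Record whole beads with HILO illumination and an astigmatic lens, starting at 500 pM imager for 30 minutes. Merge consecutive localizations into events, then invert a kinetic simulation of events against site number to allow for missed and repeated visits. Label the tube with the distribution of origami-equivalent accessible sites and the on-rate you assumed.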